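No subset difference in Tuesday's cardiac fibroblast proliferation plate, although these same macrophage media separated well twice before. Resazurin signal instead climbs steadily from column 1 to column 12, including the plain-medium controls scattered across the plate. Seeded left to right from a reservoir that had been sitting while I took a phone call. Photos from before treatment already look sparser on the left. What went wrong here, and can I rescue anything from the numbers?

This is almost certainly a seeding gradient from cells settling in the reservoir during your call. You probably drew from the depleted upper layer first and reached the concentrated suspension as the level dropped. The pretreatment photos and plain-medium controls both put the problem ahead of the macrophage media, so this plate doesn't overturn your earlier results.

For a rescue, subtract the cell-free blank, plot the plain-medium controls against column number and fit a line, provided the trend looks straight. Divide each well by the fitted control value for its column, then compare subsets. If you photographed every well, starting cell counts give you a useful cross-check.

That works best if each subset was spread across the plate. If each had its own block of columns, treatment and density are hard to separate, and you can only compare against nearby controls. Either way, treat the result as exploratory, because density changes growth itself and crowded wells can exhaust the resazurin. I wouldn't count it as your third replicate.

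Repeat with the same media if you have aliquots left. Resuspend the cells just before pouring, remix every two or three columns and after any interruption, and spread each treatment across columns. Leave the plate level at room temperature for 15 to 20 minutes for even settling, then compare columns 1 and 12 under the microscope before committing any conditioned medium.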